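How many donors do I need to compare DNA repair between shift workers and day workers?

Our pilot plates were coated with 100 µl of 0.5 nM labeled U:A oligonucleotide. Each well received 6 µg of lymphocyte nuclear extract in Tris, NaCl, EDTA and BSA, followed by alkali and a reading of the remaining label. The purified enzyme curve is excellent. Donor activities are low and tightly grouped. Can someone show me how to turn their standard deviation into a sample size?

Best answer: Repeat the pilot with competitor DNA before using that standard deviation. Your wells offer nuclear proteins very little DNA to bind, so they probably cover the substrate. Above roughly 0.5 µg of extract, adding more can reduce cleavage, making different donors look uniformly weak. Purified standards lack those proteins and give no warning.

Add 1 µg/ml herring sperm DNA to all samples and standards, with 100 mM NaCl. Salt and BSA are no substitute. The threshold rests on limited evidence, so dilute a pooled extract with and without competitor to see how yours behaves.

Fit the standards to y = A·exp(−Bx) + C, where y is retained label, and calculate activity as x = −ln[(y − C)/A]/B, excluding readings near the plateau. Then remeasure the donors at a load where activity is proportional to protein.

With the new standard deviation s and a target difference d, you need about 16s²/d² donors per group for 80% power at a two-sided 5% significance level.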